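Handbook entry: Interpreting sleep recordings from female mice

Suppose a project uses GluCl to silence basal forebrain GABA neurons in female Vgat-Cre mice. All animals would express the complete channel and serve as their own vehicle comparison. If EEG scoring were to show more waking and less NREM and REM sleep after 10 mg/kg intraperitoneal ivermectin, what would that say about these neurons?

Repeat at 5 mg/kg with β-only controls before calling these neurons sleep-promoting.

1. Screen the lower dose in β-only females, which lack working channels. In male DAT-Cre mice, 10 mg/kg causes this same pattern without functional GluCl, whereas 5 mg/kg leaves controls detectably unchanged for 48 hours. Your sex and strain need checking.
2. Give both groups vehicle and then ivermectin, recording throughout your analysis window, because vehicle alone cannot reveal the drug's own effects.
3. Subtract the controls' drug-minus-vehicle change from the complete-channel group's, and attribute only the remainder to silencing.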